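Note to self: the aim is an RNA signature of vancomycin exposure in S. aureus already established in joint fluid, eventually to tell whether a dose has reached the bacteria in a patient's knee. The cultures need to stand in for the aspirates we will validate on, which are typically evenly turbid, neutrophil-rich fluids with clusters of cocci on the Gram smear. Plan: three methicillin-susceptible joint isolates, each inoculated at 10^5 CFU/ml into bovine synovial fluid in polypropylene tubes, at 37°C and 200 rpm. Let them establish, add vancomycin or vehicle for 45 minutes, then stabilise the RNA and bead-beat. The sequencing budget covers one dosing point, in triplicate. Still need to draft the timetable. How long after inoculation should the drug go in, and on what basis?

The cultures have to resemble evenly turbid aspirates with clusters of cocci on the smear. Neutrophils probably supply most of that turbidity, so it gives me no bacterial density to match. What I can match is microscopic clusters suspended throughout the fluid.

My first instinct is overnight growth, since S. aureus aggregates in synovial fluid and an older culture sounds more like an established infection. But if a clean overnight signature then failed in patients, what would I blame? Most likely the physical state of the cells. They bind fibrinogen and other host proteins, and hours of swirling at 200 rpm can gather small clusters into one large mass in nearly clear fluid, although results differ between labs on whether and how quickly this happens. I would have sequenced its starved, poorly exposed interior, and then validated on small suspended clusters.

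That seems a real risk in these tubes. The vancomycin response depends heavily on active wall synthesis, so such a mass could weaken or alter it, and triplicates would simply reproduce the mismatch. Timing by optical density or colony counts would not rescue me, because clumping distorts both.

Dosing very early could instead capture adaptation to the fluid, although a few hours should ease that and the vehicle controls share it. Low biomass can be met with more tubes pooled per replicate. The missing neutrophils are a limitation that no dosing time fixes, and 45 minutes should be ample for a transcriptional response.

I would draft the timetable with dosing at four hours, aiming for the latest point at which all three isolates still form suspended microscopic clusters through the following 45 minutes. Before sequencing, I would run one hourly pilot in the exact tubes and volume, comparing tube appearance and Gram smears with the aspirates, and bring dosing forward if visible clumps form. I would also confirm adequate RNA yield at that time. I am fairly confident that aggregate state is the right basis, but only moderately sure of the hour.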